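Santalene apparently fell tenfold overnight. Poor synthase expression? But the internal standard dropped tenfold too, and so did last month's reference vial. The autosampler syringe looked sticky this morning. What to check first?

Check the syringe first. Synthase expression can't affect the internal standard or last month's reference, so the GC is almost certainly receiving or detecting less of everything. If the ratio of santalene to internal standard is unchanged, your titre is probably fine.

Remove the syringe and check that the plunger moves smoothly and draws solvent without bubbles. Rinse it with hexane and then acetone, or simply fit a new one, making sure the plunger is secured in its drive. Inject the reference three times. Areas back at their usual level and agreeing within a few percent settle it.

If they stay low, inject the reference by hand with a good syringe. A normal response points to the autosampler, so check injection volume and needle depth against the liquid level. A low response points to the inlet, so confirm that the split ratio hasn't changed, replace the septum, check for leaks and inspect the liner. If those are fine, check the detector gas flows, or the tune if it's an MS.

Once the reference recovers, rerun the affected samples, recapping any pierced vials in the meantime. Fresh wash solvent and several washes after each injection help prevent sticking, particularly with dodecane overlays.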